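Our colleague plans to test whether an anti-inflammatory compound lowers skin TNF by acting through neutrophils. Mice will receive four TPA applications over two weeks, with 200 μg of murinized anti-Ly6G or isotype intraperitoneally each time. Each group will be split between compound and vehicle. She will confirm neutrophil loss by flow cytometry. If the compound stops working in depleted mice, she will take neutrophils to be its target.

The drug comparison depends on knowing what the antibody changes. In TPA-treated mice, this regimen virtually eliminates neutrophils, but it also increases circulating monocytes. Those cells might alter the response to the compound, and her check would never reveal them.

She should obtain absolute numbers of both populations in all four arms, from blood 24 hours after every injection and from endpoint skin digests containing counting beads. Neutrophils need a gate independent of Ly6G, which the injected antibody masks. Each depleted arm is then compared with its inflamed isotype counterpart.

If monocytes increase at either site, she should rerun the design with rat 1A8 and its own isotype at the same dose and timing. That antibody depletes less thoroughly, with no detectable monocyte gain in this model. She must verify stable monocytes and substantial endpoint skin depletion, since mice can neutralize rat antibody.

Losing the drug effect under both regimens would make extra monocytes an unlikely explanation. Disagreement would call for an independent approach, such as genetic neutropenia. We recommend proceeding with both counts added and mice reserved for the repeat.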